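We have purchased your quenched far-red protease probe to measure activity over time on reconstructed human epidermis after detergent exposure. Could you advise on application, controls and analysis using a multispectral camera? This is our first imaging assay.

Start with a small pilot to choose the probe concentration and imaging window. Expose triplicate inserts to your detergent (0.1 to 0.5% SDS for 15 to 60 minutes is a reasonable start), rinse thoroughly and blot. Unless the datasheet advises otherwise, try 1, 5 and 10 µM probe, using about 25 µL per 0.6 cm² insert. Keep tissues humidified at 37°C and image before application, immediately afterward, then every five minutes for an hour.

Include vehicle-treated tissue, detergent-treated tissue without probe, probe without tissue, and detergent-treated tissue preincubated with a suitable protease inhibitor. Predigested probe is your positive control. Detergent increases penetration and can alter fluorescence, so apply that control to both treated and untreated tissue, and test intact probe with detergent alone. Check viability on parallel inserts.

Fix the exposure so the positive control stays below saturation. Collect reference spectra for tissue, intact probe and cleaved probe, and unmix with all three, because intact probe glows faintly and can mimic activity, but its spectrum may be shifted enough to separate. Record intact probe immediately after applying it to inhibitor-treated tissue, and cleaved probe on tissue at peak activation (or your positive control if activation is weak). Subtract the matching tissue autofluorescence from both. If the probe spectra, scaled to the same peak height, differ no more than replicates do, use one probe component with baseline subtraction and compare against the inhibitor control.

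Plot the mean cleaved signal from a central region, avoiding the rim where liquid pools, and compare initial linear slopes, counting each insert as one replicate. To follow recovery over hours or days, use fresh inserts at each time point, since cleaved probe accumulates.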